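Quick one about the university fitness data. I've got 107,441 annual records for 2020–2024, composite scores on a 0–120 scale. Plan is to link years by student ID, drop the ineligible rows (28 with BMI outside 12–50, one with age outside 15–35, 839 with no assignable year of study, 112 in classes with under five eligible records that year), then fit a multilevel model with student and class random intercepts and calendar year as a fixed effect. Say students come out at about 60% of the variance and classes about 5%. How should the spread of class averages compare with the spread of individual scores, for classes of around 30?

The thing to notice is that a class average carries both the class effect and the luck of which 30 students are in it. The 5% class component stays whole when you average, while the 60% student component and the remaining 35% residual are each divided by 30.

Within a calendar year, the variance of class averages is therefore about 0.05 + 0.95/30 = 0.082 of the individual variance. Taking the square root gives a standard deviation ratio of about 0.29. With no class effect at all, it would be about 0.18.

Does it matter that the same students appear year after year? For a single year's class average it doesn't, because each student contributes once. Even pooling four years of an unchanged class with a stable class effect would only shrink the residual term, bringing the ratio to roughly 0.27. Your exclusions total at most 980 rows, under 1% of the data, so they should barely affect this comparison.

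Expect class averages to have a little under a third of the spread of individual scores. If the individual standard deviation were 10 points, that of class averages would be about 2.9. With roughly normal scores, 95% of students would fall within about 20 points of the year's mean, and 95% of classes within about 6.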